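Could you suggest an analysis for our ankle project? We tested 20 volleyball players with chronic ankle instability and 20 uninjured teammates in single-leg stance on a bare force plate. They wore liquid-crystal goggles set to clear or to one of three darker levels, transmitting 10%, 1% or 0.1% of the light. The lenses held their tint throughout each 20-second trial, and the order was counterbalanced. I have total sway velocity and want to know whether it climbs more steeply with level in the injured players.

The important detail is that the tint stayed constant during each trial. With goggles that strobe, raising the level often lengthens the dark interval, so more occlusion comes with slower flicker and the levels cannot be read as a dose. Your lenses never flickered. Their levels differ only in transmitted light, so go ahead with an ordinary trend analysis.

Calculate each player's change as 100 × (tinted − clear) / clear. Code the levels 1, 2 and 3, which represent equal steps on a logarithmic scale of transmission. Fit a mixed model containing group, numeric level, their interaction and testing order, with a random intercept and, if supported, a random slope for each player. The two-sided test of the interaction answers your question. Report the difference in slopes with its confidence interval.

As usual, plot the raw velocities by group, check the residuals and tally failed trials. If the response bends, show the means at each level too. A steeper rise in the injured players would indicate that their balance is more sensitive to dimming.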